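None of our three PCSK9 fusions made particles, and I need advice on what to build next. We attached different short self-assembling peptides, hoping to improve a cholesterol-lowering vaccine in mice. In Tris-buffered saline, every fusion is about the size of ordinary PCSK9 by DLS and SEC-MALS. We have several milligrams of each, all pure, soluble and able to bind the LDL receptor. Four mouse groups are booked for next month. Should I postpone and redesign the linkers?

Keep the booking and test what you have. Undetectable assembly does not show that a fusion has failed, because apparent monomers can raise considerably stronger antibody responses than unfused antigen. Redesigning now could throw away a working immunogen.

Assign one group to each fusion and the fourth to unfused PCSK9 with the same domain boundaries. Match dose and adjuvant. Measure PCSK9 titers, anti-peptide titers and how well the sera block LDL receptor binding. Redesign if no fusion improves on the control.

While you wait, two comparisons with unfused PCSK9 may expose differences that sizing cannot. Flow equimolar proteins over immobilized receptor by surface plasmon resonance, and look for slightly slower dissociation over fifteen minutes, judged across about six repeats. With spare mice, inject comparably labeled proteins into opposite footpads and follow the popliteal nodes for at least 72 hours, as the early ranking can reverse.

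Both hints rest on little evidence. Immunize with all three regardless, and see afterward whether the hints agreed with the sera.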